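Plant physiologists apply streptomycin to leaves to stop chloroplasts making the proteins that repair light damage. It also slows the removal of a protective pigment, although the enzyme responsible is made outside the chloroplast. The effect seems indirect, possibly a response to stalled repair.

Microscopists meet something similar when they block a cell's recycling system and count the labelled structures that pile up. With long exposure, counts shift even in strains lacking that system, perhaps through other disturbances. The mechanisms need not be alike. In each case, knowing a reagent's target does not tell us everything it changes.

**Worked case**

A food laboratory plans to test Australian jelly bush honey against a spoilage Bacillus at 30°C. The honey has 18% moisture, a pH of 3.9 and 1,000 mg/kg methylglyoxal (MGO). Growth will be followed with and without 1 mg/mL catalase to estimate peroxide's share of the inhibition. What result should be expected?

Catalase corresponds to the two drugs, peroxide to their intended targets, and MGO inhibition to the process presumed untouched. The analogy only raises the question. The specific knowledge comes from manuka assays, where catalase usually shortens the delay caused by MGO alone, by an unknown mechanism. Expect earlier growth with catalase, then, but suspect that the difference overstates peroxide. For this honey and organism, that needs checking.

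Build the equivalent of the deficient strain: artificial honey with 1,000 mg/kg MGO and no peroxide-generating enzyme. Dilute both honeys identically, with and without catalase. Follow growth for 24 hours, since delayed cultures may finish at normal density, and measure delays against broth with the same catalase treatment.

Suppose that catalase removes five hours from the real honey's ten-hour delay, and two from the artificial honey's. Assuming that delays add and MGO behaves alike in both, report a provisional peroxide share of 30–50%.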